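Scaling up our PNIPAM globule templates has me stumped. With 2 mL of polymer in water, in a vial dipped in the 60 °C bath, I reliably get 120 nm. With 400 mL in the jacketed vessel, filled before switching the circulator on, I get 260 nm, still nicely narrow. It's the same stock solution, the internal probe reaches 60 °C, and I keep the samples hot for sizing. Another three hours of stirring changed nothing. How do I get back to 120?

Heat it faster. Your vial crosses the transition in seconds, while the vessel takes minutes, letting more chains gather before the globules stop merging. Stirring won't undo that.

- Cool the batch until fully dissolved, then pump it through a coil in the 60 °C bath into the preheated vessel. Try 2 to 3 m of 1 mm bore steel tubing at 5 to 10 mL/min, checking outlet temperature and size on the first 20 mL.
- Without a pump, feed 40 mL of cold, tenfold concentrated polymer into 360 mL of well-stirred water at 60 °C, though the size may need retuning.

If either runs large, lower the concentration. To confirm the cause first, warm a 2 mL vial in the bath from cold, which should also give larger particles.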